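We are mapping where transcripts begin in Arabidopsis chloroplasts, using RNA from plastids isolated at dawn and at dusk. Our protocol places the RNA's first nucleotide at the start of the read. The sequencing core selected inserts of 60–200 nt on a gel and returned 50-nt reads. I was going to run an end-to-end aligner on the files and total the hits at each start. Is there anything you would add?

Look for 3′ adapter before aligning. Despite the core's sizing, perhaps half the inserts could be shorter than a read, and your aligner would discard most of those. Remove the adapter, preserve each read's beginning, and log the length left. Map these along with the adapter-free reads, then retry failures as ever shorter exact 5′ prefixes, using shuffled reads to set the cutoff. Compare dawn and dusk within each insert length, accepting an insert as short only when adapter follows. Some starts may yield mostly short products, which a single total would conceal.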